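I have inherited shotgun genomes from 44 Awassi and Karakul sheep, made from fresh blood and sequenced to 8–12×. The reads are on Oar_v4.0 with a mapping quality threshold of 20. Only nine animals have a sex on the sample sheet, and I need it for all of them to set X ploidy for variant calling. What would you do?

I would compare X and autosomal coverage, then look at the distribution before setting any threshold. On this assembly, even good genomes can give ratios around 0.74 for ewes and 0.42 for rams. The usual human requirement of more than 0.80 for a female therefore misses typical ewes, whatever your depth.

Calculate mapped reads per base for each chromosome, and divide the X figure by each autosomal figure. Average the 26 ratios to get Rx, and take SE as their standard deviation over √26.

Plot all 44 values, check that they form two distinct groups, and locate these with k-means (k = 2). The higher group is XX and should average about twice the lower.

Set two boundaries inside the gap. If your plot agrees, call XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is under 0.50, leaving the remainder undetermined. These boundaries are provisional, so check them against your nine recorded animals. Examine anything outside both groups for mixture or a chromosomal abnormality.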